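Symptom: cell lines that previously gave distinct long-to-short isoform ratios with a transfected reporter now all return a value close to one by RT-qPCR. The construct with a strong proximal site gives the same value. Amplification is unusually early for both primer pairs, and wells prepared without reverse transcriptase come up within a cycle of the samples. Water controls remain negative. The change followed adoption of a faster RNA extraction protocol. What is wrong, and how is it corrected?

Plasmid DNA is almost certainly carrying over in the faster extraction. No-RT wells within a cycle of the samples mean that much or most of the signal is DNA, and because the plasmid contains both amplicons in equal numbers, every construct gives a ratio near one.

Return to the previous extraction, or treat the RNA with DNase in solution for 30 minutes at 37°C and repurify it. On-column digestion alone often leaves plasmid behind. Stored RNA can be rescued this way, but the cDNA must be remade and the affected results discarded.

Accept samples when no-RT wells lag by at least five cycles, preferably ten, for both primer pairs, and the strong proximal construct again gives a low ratio. If DNA persists, repeat the digestion and transfect less plasmid.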